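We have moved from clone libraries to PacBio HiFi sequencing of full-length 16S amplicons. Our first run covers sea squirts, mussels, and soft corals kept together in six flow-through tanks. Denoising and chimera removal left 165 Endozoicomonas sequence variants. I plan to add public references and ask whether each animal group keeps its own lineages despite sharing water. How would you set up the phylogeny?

However accurate a read is, it represents one gene copy, just as a clone does. Endozoicomonas can carry divergent 16S copies, so one symbiont may yield variants on distant branches. Uneven recovery of those copies can create or conceal a host pattern.

Sort by copy type before building trees. Align your variants and references of at least 1,400 bases with each copy from complete genomes. Locate blocks that differ among copies within a strain and recur in other strains, and classify every variant and reference by those positions. There is no established identity cutoff. Put uncertain cases aside and retain the type most common among references. This might remove around a third of the sequences, so tally losses by host and give any other abundant type its own analysis.

Realign with Hahella and Zooshikella. Run maximum likelihood and parsimony with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence. Even now, most splits may differ between methods. Interpret only their strict consensus, favoring clades found across animals and tanks, and limit conclusions to broad host groups.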